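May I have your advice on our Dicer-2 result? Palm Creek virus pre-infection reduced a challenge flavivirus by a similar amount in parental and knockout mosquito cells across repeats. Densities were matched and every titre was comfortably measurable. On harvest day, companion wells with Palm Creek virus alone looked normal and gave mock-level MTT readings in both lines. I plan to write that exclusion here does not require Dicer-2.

Go ahead with that wording. Such a claim fails when the first virus sickens the knockout, allowing poor virus production to pass for exclusion. Your companion wells show that both lines were healthy at harvest, so the ordinary interpretation holds. For each line and repeat, calculate log10(challenge-only titre / pre-infected titre), then present the means and their difference with confidence intervals. Put the viability readings alongside them, and confine the claim to the viruses, cells and timing you used.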